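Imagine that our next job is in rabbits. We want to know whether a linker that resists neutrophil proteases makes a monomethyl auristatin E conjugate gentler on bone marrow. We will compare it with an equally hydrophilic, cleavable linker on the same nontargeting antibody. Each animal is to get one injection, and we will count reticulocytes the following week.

Notice that no animal gets a second injection. In female Sprague-Dawley rats, one such stereoisomer pair gives near-normal counts at a week, yet four weekly 10 mg/kg doses deplete marrow far more with the cleavable linker. Rabbits may differ, so we check, and an early tie cannot do that for us. Choose a dose suited to rabbits, include vehicle controls, and inject on days 1, 8, 15 and 22. Then judge the linkers by neutrophils and reticulocytes on days 23 and 29, and by marrow sections on day 29.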